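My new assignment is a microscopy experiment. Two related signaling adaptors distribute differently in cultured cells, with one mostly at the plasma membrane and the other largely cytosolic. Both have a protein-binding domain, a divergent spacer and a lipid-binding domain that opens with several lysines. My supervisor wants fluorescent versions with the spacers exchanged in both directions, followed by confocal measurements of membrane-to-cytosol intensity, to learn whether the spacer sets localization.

Those lysines probably help grip acidic lipids, so I need to count them in each adaptor. If the runs differ, an equal-length exchange measured back from the lipid-binding core could carry the longer run's leading lysine into the other protein. A brighter membrane would look like a spacer effect when I had also enlarged the lipid-binding patch.

Each patch should stay whole with its own domain. I'll match the two at both edges, allowing a gap in the middle of the shorter. Using models, I'll begin each transplant after the upstream domain's last equivalent residue. It will end right before the donor patch, and the host will pick up at its own first patch lysine. The fusions may change size, and that's fine. Reading over both joins should show each host patch unaltered and unextended.

I'm borrowing this caution from one pair of DNA-binding proteins, so the effect here is unknown. For any borderline lysine, I'll image retained, omitted and neutralized versions beside wild type in equally bright cells. Only a shift common to them counts as the spacer's.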